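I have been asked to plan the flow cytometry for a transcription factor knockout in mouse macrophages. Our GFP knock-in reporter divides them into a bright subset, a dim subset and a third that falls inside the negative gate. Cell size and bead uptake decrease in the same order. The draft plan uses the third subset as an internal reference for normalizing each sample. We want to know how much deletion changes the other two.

Before I divide by that subset, I need to know whether it holds still. A gate cuts continuous expression into yes and no. Cells whose GFP is lost in autofluorescence may make enough factor to need it, and if they change too, normalizing to them will hide part of the effect.

I will sort all three subsets using independent surface markers, run RNA in situ hybridization, and subtract background from each cell's mean intensity. Knockout cells will show me what nonspecific signal looks like.

If the third subset has real signal, and size and uptake track expression, I predict that deletion lowers both traits in every subset. Being lowest already does not stop these cells from dropping further. I will compare each subset with its counterpart from the same tissue in control littermates, recording cell numbers and beads per cell. Merely scoring whether uptake occurs could miss a weakening.

I am borrowing from thin evidence in neurons, so a pilot comes first. If sensitive assays find no transcript, I will drop the prediction.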